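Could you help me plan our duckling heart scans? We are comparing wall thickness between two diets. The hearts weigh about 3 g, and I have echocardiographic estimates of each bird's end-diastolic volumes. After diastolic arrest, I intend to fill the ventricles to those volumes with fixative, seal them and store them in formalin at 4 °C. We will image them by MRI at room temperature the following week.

Your end-diastolic targets are reasonable, and I would keep them. I would cut the volume back for hearts being frozen full of embedding medium, where expansion is thought to tear the stiffened right wall. Yours never go below 4 °C, so no ice will form.

1. Rinse out the blood and empty the chambers, so residual fluid does not add to your target.
2. Slowly fill each ventricle to its own estimated volume. Remove air bubbles, which distort MRI images.
3. Seal the hearts and confirm that they hold their fill. A leaking ventricle will appear smaller and thicker walled.
4. Suspend them in formalin without pressing them against the container, and give both diet groups equal fixation time.
5. Let them reach room temperature, then scan with identical settings and enough resolution to place several voxels across the right wall.
6. Reslice perpendicular to the long axis and measure at matching anatomical levels, with diet labels hidden.

Finally, compare the diets using one mean per wall per duckling, accounting for heart size.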